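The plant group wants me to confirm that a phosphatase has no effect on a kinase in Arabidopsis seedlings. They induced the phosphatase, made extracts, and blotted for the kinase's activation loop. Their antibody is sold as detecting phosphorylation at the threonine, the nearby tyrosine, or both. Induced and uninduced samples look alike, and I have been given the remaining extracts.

Repeating the blot is tempting, but a phosphatase removing only one phosphate would leave this antibody binding. The double form could fall and the single rise unseen.

I'll digest the extracts, keeping the epitope and both sites together, and spike in equal heavy peptide standards for each form. The same antibody can capture them for mass spectrometry. For single and double separately, I'll divide the induced endogenous/standard ratio by the uninduced one, then by the fold change in total kinase. "No effect" holds only if neither moves.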